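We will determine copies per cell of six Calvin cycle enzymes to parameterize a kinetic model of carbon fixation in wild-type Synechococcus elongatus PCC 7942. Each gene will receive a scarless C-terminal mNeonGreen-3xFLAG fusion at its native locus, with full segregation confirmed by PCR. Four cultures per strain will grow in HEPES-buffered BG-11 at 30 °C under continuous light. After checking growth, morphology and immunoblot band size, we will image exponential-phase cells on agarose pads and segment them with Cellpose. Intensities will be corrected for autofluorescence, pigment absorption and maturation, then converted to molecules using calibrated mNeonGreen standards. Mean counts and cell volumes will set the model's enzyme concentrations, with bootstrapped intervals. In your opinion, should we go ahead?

The model needs enzyme concentrations in wild-type cells, while the microscope counts fusion proteins in six engineered strains. Let's take the counting first. Pigment fluorescence, absorption and immature fluorophores could all bias it, but each is corrected. Synechococcus carries several chromosome copies, so untagged alleles could hide protein, but full segregation deals with that. Band size checks should reveal substantial cleavage.

Now, does a tagged strain contain as much enzyme as the wild type? We are adding roughly 30 kDa to every subunit, and most Calvin cycle enzymes are oligomers. If Rubisco is among the six, each holoenzyme carries eight tags and must still assemble and pack into a carboxysome. Phosphoribulokinase and GAPDH form a regulatory complex with CP12 that tags could also disturb. Even a scarless insertion can alter transcript stability or downstream expression, as in the rbcL–rbcS operon, and a new C terminus can change protein turnover.

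Would our checks notice? Normal growth and shape exclude severe damage, but several of these enzymes have spare capacity, and cells may compensate for an impaired enzyme by making more. A band of the correct size says nothing about native abundance. We could therefore count the fusions accurately and still give the model the wrong concentrations. Those errors would pass directly into maximal rates and could change which step appears limiting, without showing up in the bootstrapped intervals.

We should go ahead with one addition: compare each enzyme's abundance in its tagged strain with the untagged parent grown alongside, using targeted mass spectrometry of shared native peptides. Where they agree, we use the imaging counts, and where they differ, we rescale by the measured ratio. We cannot say that any particular fusion will shift, but we can be fairly sure the present checks could miss a shift large enough to matter.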